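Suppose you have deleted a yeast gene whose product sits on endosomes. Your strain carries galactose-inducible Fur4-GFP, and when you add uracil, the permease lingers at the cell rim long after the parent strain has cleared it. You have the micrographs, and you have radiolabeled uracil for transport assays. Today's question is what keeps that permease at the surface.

A bright rim can mean that Fur4 leaves slowly or that it leaves and comes back. Your micrographs fit both, so you need to close the return route. Cycloheximide does that. At 0.1 mg/ml it makes Fur4 recycling undetectable, even in the ESCRT mutant vps37Δ, which normally recycles well. A routine cycloheximide chase could therefore hide your phenotype.

First verify the block in vps37Δ. Induce for 90 minutes, shut off the promoter with glucose for 20, and remove carbon for about 60. Restore glucose with and without the drug. Within an hour, rim fluorescence and uptake should return only in the untreated half.

Now give mutant and parent, with Fur4 at the surface, either 40 µg/ml uracil or cycloheximide, and follow them for up to two hours. For the drug cultures, plot percent initial uptake on a log scale against time. A shallower mutant slope suggests impaired internalization. Matching slopes, with a delay in uracil, suggest increased recycling. The triggers differ and a subtle entry defect could escape you, so also check that surface ubiquitination is normal.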